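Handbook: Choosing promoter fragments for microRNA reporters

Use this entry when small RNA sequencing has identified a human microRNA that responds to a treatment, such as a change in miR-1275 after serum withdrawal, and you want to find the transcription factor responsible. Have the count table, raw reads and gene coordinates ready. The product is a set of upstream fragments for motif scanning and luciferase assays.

1. Look up the mature sequence in a telomere-to-telomere assembly. Older references lack most ribosomal DNA, and miR-1275 matches these transcribed repeats as well as chromosome 6, so the listed coordinates could give you the wrong promoter.
2. Keep every hit provisional, because a transcribed site need not yield mature RNA.
3. Delete the annotated hairpin, verify by sequencing, and compare mature levels with parental cells, both treated and untreated. Findings vary between laboratories, so test your own line.
4. Clone the annotated promoter if the signal disappears. Persistence means another source needs investigating.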